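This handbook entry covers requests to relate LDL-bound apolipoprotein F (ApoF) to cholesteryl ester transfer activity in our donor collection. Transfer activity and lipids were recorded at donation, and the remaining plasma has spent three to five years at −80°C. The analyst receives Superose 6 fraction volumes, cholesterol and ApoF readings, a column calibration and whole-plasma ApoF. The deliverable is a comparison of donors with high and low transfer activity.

1. **Match the groups for storage time.** ApoF slowly leaves LDL in the freezer, even in unopened tubes. After years, LDL fractions retain so little that a real association could disappear.
2. **Mark three ApoF peaks at their valleys.** Cholesterol locates LDL, and the calibration locates the 470 kDa complex and the released ApoF near 96 kDa.
3. **Total concentration times fraction volume for each peak.** This gives amounts that can be added.
4. **Calculate LDL-bound ApoF as (LDL peak + 96 kDa peak) ÷ plasma volume loaded.** This step matters most, because the smaller species now holds most of LDL's original ApoF. Omit the 470 kDa pool, which is HDL-associated and appears stable.
5. **Compare all three peaks with whole-plasma ApoF.** Losses above about 10% need investigating before you proceed.
6. **Run fresh plasma if available.** It should lack the 96 kDa peak, a useful check because the supporting evidence is limited.
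7. **Compare the activity groups using the summed values.** Label them as reconstructed, since exact recovery in individual donors is unproven.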